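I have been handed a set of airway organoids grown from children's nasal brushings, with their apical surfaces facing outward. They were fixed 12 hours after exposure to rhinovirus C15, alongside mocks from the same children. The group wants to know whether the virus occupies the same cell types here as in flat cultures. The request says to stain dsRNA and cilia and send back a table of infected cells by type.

A quick tally could fill my non-ciliated column with ciliated cells whose apical tubulin has dispersed during infection. FOXJ1 tends to outlast that change, so I will add it, threshold it on the mocks, and call an infected cell ciliated whenever its own nucleus is positive. Tufts get a separate column, as something the virus alters. Labs disagree about this effect, and organoids may differ. I will check that tufted infected cells keep FOXJ1, and that bare FOXJ1-positive cells are more frequent among infected cells than in mocks, since immature cells look similar.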